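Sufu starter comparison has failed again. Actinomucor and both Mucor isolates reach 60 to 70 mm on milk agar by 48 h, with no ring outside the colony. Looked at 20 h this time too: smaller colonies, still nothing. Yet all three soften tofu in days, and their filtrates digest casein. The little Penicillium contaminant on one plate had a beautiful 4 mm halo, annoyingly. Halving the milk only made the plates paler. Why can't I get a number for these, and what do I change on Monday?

Your fungi are almost certainly outrunning their halos. They spread faster than the protease diffuses, so any clearing lies under the colony, and at 20 h little enzyme has accumulated. The slow Penicillium shows that the agar works. To check, scrape an old plate and hold it over black paper.

On Monday, spot equal spore numbers, grow for about 24 h, mark the colony edges, then bag the plates and hold at 4 °C for 7 days. Cold stalls growth while secreted enzyme keeps diffusing and digesting, so a ring can emerge. Its width gives a rough ranking. Some Mucor strains keep spreading at 4 °C, so this only works if colonies stay at their marks.

Measure the filtrates too, for a firmer number:

- Grow three cultures per strain on equal weights of tofu, using about 100,000 spores per gram, for 48 h at 25 °C.
- Extract each in five volumes of buffer, spin and filter sterilise.
- Load 50 µL into 6 mm wells in evenly poured agar containing 1% skim milk powder, buffered near pH 6. Include boiled filtrate as a blank.
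- Measure zones after 18 to 24 h at 30 °C. Run twofold dilutions of your strongest filtrate to convert diameters into relative activity, since diameter tracks the logarithm of concentration.

If the agar under the old colonies is still cloudy, sugar or peptone may be repressing production, or the pH may be unsuitable. Growing on tofu avoids the first problem, and testing filtrates at pH 5.5 and 7 checks the second.

If the strains are too close to separate, use azocasein or a casein and Folin assay, reporting activity per gram of tofu. Try it with your brine's salt concentration too, because the best starter must keep working during ripening.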